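When does "no difference" tell you more about the test than about the sample? Consider a cortisol sensor built from DNA that refolds on binding. It can signal in cool conditions, go quiet in the middle of the range, and signal in reverse when warm, probably because temperature reshapes the unbound DNA. In the quiet zone, it still binds.

Or consider comparing real and simulated neurons by the geometry of their activity. Real ones give the sharper pattern if you analyse the liveliest time points, and simple simulations do if you draw points by chance. In both examples, the verdict depends on a setting that seemed neutral.

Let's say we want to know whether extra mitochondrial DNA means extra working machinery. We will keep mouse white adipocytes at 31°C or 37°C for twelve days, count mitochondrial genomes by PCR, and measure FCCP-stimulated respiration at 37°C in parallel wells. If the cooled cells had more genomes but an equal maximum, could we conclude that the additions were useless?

Look at what is held constant: one operating condition, for two populations accustomed to different ones. A real ability can go unregistered when the condition falls badly for its owner. The genome count is our evidence of binding, so to speak, and the respiration trace may be our quiet sensor. We risk declaring functional mitochondria idle.

The resemblance is one of logic, since we don't know what restricts these cells when warmed. We do know that cool-adapted adipocytes outdo controls in maximal respiration at 31°C, and that this lead can vanish at 37°C, while their basal rate stays about 2.5-fold higher at both. Equal warm maxima cannot show that capacity stood still or that adaptation drained the reserve. Measure both groups at each temperature, normalized to nuclear DNA, and confirm any gain through ADP-stimulated respiration in isolated mitochondria and the abundance of respiratory complex subunits.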